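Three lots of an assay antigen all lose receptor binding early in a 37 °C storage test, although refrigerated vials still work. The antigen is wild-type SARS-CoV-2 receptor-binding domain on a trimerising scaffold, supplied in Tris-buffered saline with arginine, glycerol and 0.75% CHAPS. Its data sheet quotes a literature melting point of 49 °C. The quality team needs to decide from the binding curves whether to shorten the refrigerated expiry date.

**Likely cause:** The test was run at the antigen's melting midpoint. The quoted value describes detergent-free protein, whereas this formulation melts at approximately 37 °C. With around half the molecules unfolded, the decay rate is a poor guide to ageing in a refrigerator.

**Remedy:** Do not revise the expiry from these curves. Repeat the test on fresh vials near 25 °C. Assay at the start and after one, three and seven days against −70 °C stock, then extend as needed. Support the final date with real-time refrigerated data.

**Confirmation:** Heat samples with and without CHAPS from 20 to 95 °C, following the barycentric mean wavelength of tryptophan emission. Read the midpoint where the first transition is steepest. The repeat should sit 10–12 °C beneath it, ahead of any departure from baseline.

**Cautions:** An absence of aggregates does not establish folding, since binding can fade weeks before they appear. The evidence that CHAPS alone causes the drop is indirect, and detergents raise some proteins' melting points. Check other products individually.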